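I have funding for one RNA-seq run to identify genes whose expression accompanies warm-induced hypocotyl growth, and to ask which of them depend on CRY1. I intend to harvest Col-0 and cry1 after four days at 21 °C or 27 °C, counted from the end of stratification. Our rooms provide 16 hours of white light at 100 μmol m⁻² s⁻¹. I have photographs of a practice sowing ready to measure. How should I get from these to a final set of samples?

Settle the growth conditions before paying for libraries. In bright long days, Col-0 warmed from germination elongates very little, because CRY1 masks its response. You would be sequencing a wild type that scarcely shows the growth you want to explain, and CRY1 would look like a general brake even though its apparent role reverses in other regimes.

1. Measure the practice plates. For each genotype, take 100 × (L27 − L21)/L21, where L is mean hypocotyl length. A small value for Col-0 and a large one for cry1 point to masking.

2. Select light level, timing and day length as a package. In your rooms, the simplest option is four days at 21 °C for all plates, followed by four days with half at 27 °C. Expect warm wild type to be three to four times as long. If you need four-day-old tissue, use about 10 μmol m⁻² s⁻¹ from germination. With eight-hour days, a week in bright light can roughly triple length without any cool start.

3. Run both genotypes at several intensities on your intended schedule, and compare short with long days. Spectrum and setup can shift the outcome, and 10 is a starting point with no proof that it is optimal.

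4. Measure at least 30 seedlings per group across each of three biological replicates. Divide the cry1 percent increase by that of Col-0, and keep the absolute lengths beside the ratio. Expect a ratio below one in dim light or after cool pre-growth, though the evidence for this comes from a single allele.

5. Include pif4 as a check. On the transfer schedule it should hardly respond.

6. Harvest under exactly the conditions you validated, at the same time of day, and measure sibling plates.

Describe the resulting genes as CRY1-dependent in that regime. A lower percentage in cry1 can partly reflect its tall baseline, so it does not prove that CRY1 directly promotes warm signaling.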